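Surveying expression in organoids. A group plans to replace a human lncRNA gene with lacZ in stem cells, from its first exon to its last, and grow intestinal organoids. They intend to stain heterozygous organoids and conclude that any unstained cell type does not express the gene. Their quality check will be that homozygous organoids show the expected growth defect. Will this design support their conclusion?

The only quality check tests the knockout, which leaves the reporter unvalidated. At mouse Hotair, a near-complete lacZ replacement produces the phenotype yet fails to report expression. Similar designs work at many other mouse lncRNA genes, so failure in human organoids is a risk to test.

Stain heterozygous organoids beside unedited ones and a proven lacZ control, and locate the endogenous RNA by in situ hybridization at the same culture age. Score unstained cell types as negative only once the two patterns agree.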